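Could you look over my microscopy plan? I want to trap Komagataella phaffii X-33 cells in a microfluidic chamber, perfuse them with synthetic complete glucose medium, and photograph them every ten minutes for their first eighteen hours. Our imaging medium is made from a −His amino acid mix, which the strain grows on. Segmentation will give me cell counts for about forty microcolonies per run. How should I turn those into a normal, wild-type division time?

Change the perfusion medium first. X-33 grows more slowly when synthetic complete medium has no histidine, and the deficit is largest on the first day, just when you will be filming. Counting individual cells could give you a very precise description of a strain that is being held back. An altered His4 enzyme, with glycine replacing cysteine 557, may be responsible, but that is unproven.

1. Obtain Y-11430, also called CBS7435. It is the unmutagenized ancestor, whereas X-33 has over 70 further mutations that no supplement reverses.

2. Prepare your medium with and without histidine, keeping everything else identical. Run both strains in both versions, because you need to see how large the effect is under continuous flow.

3. Replicate each combination from independent precultures, with matched flow, temperature and illumination. Microcolonies sharing one chamber are not independent replicates.

4. Plot ln(cell count) against time. Fit the straight stretch before crowding sets in, and divide ln(2) by its slope to get the doubling time. Record the initial delay separately, as the balance between longer lag and slower division is unresolved.

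5. Compare the responses. A gain confined to X-33 means that your stock has its own histidine limitation. Equal gains in the two strains suggest a general nutritional benefit. No gain in either means that histidine is not detectably limiting in your device.

6. Try a higher concentration too, since there is no established dose. Even supplemented cells may not be dividing as fast as they can.

Quote the Y-11430 doubling time as the wild-type value for this lineage. For X-33 itself, keep histidine in the reservoir unless the comparison shows no benefit, and state the strain and concentration beside the number.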